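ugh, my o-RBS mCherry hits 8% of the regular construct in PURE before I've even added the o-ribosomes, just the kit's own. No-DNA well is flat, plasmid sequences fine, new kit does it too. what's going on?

My best bet is mCherry itself. The standard coding sequence has an internal start at Met10, with a Shine-Dalgarno-like stretch just upstream in the codons for its GFP-derived N terminus. Ordinary ribosomes can initiate there and make a slightly shorter protein that still fluoresces, bypassing your o-RBS entirely. That would survive a new kit and look perfect by sequencing, though how strong it is depends on your version's codons.

The quickest test is to put a stop codon between the intended start and Met10. You can build it into a PCR template and run it beside the unmodified PCR product at equal concentration. If the fluorescence stays, initiation is internal. Change Met10 to leucine or glutamine, and recode the upstream purine-rich stretch synonymously while you're there. Make the same changes in your regular construct so the comparison stays fair.

If the stop kills the signal, the kit's ribosomes are starting at the intended codon. Look in the roughly 20 bases upstream for an accidental native Shine-Dalgarno, including any cloning scar, and remove it. If there isn't one, you're probably seeing ordinary leak, because E. coli ribosomes can initiate on an accessible, AU-rich leader without much pairing, and in PURE they have no other messages competing for them. That alone can give 8% with a published o-RBS, though leak varies between labs. Try another published orthogonal leader that matches your o-ribosomes, and use fewer native ribosomes if your kit supplies them separately.

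Another option for that leak is the pyrimidine-rich complement of the standard strong Shine-Dalgarno, at the same spacing, which native 16S should barely pair with. It may not be silent in your leader, so test it on the kit's ribosomes before changing your anti-Shine-Dalgarno to match. Those o-ribosomes need bS1 and will read other messages too, which is fine if you only need to detect their activity.

It's also worth running both constructs at a fifth of the DNA. If the regular one is saturating the reaction, 8% overstates the true leak. Compare them after the fluorescence has levelled off, since mCherry matures slowly.

If the background still swamps your signal, use a ribosome-free kit with o-ribosomes carrying the 16S C1192U mutation, and add spectinomycin to silence any native 30S that copurify. I'd order the stop control and the Met10 fix together, though, since there's a good chance that's all you need.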